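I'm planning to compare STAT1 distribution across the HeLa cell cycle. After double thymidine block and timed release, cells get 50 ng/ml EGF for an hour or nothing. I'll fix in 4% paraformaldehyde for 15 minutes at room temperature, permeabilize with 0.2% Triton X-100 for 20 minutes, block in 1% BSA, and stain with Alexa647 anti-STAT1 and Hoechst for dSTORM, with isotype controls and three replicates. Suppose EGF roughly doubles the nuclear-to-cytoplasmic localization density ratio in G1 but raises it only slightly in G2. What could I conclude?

If this result proved misleading despite clean isotype controls, I would look first at how STAT1 becomes a localization count. Those controls cannot reveal extracted protein, hidden epitopes or missed overlapping blinks. However, fifteen minutes in 4% paraformaldehyde followed by 0.2% Triton generally retains STAT1 and gives antibodies nuclear access. Comparing nucleus with cytoplasm, and then EGF with untreated cells in the same phase, also cancels much of any constant bias. To erase a doubling, detection would have to miss about half the expected nuclear signal specifically in stimulated G2 cells. That is unlikely with sparse blinking and a consistent imaging plane through the nucleus.

I would next question cell identity at fixation. Synchrony decays after release, and some G2 cells will enter mitosis during the hour of treatment. Most of your scored cells would have to be misassigned to produce this contrast, and Hoechst readily exposes condensed mitotic chromosomes. Checking DNA content and scoring intact interphase nuclei should keep that error small. Lingering stress from the thymidine block could contribute, although both groups underwent it and have had hours to recover.

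You could reasonably conclude that, in these synchronized HeLa cells, one hour of EGF produces stronger relative nuclear enrichment of STAT1 in G1 than in G2. Show the untreated ratios alongside the fold changes, since an already high G2 baseline would mean something different from STAT1 staying cytoplasmic. The result does not distinguish weaker signalling from altered import, export or timing, which would need a phospho-STAT1 and localization time course.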